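When an RNA polymerase III (Pol III) gene, such as a tRNA, shares a plasmid with a Pol II cassette, such as a fluorescent transfection marker, the marker can look healthy while Pol III activity is largely lost. In lipofected human A549 cells, adding a CMV- or EF1a-driven marker to a suppressor tRNA plasmid sharply reduces the fraction of cells showing tRNA-dependent stop-codon readthrough. With CMV, the deficit widens between 12 and 20 hours. The loss occurs even with plasmid copy number and total DNA matched.

The usual signs of a good transfection hide this. At 20 hours, the combined CMV plasmid gives about as many marker-positive cells as a marker-only plasmid, and the few cells that show readthrough are about as bright as positive cells given the tRNA-only plasmid. If you judge by the marker, or by brightness among positive cells, you will conclude that the construct works, or blame the scarce readthrough on a poor tRNA.

Mutations that abolish expression of the EF1a marker restore at least some readthrough, so a working Pol II cassette contributes to the loss. One possible reason is that it draws the plasmid to nuclear sites that favor Pol II. Another is that marker expression competes for cellular resources, which would also happen with separate plasmids. Do not count on flipping the cassette or swapping CMV for EF1a, since tandem and convergent orientations behave alike and both promoters cause a large loss.

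To check your construct, transfect it beside the same plasmid lacking the Pol II cassette, matching copy number and balancing total DNA with promoterless filler. At your intended endpoint, compare the percentage of all live cells showing the Pol III product's activity.

If the combined plasmid falls short, the first thing to try is co-transfecting the marker on a separate plasmid. That this restores Pol III output isn't established, and some marker-positive cells may lack the Pol III plasmid.

The loss is known for closely spaced cassettes during the first day after lipofection. Whether a similar loss occurs with wider spacing, later times, other delivery routes, other cells, or U6- or H1-driven guide RNAs and shRNAs isn't established, so do not assume they are exempt. A combined plasmid is fine if it already gives enough directly measured Pol III activity for your purpose. Otherwise, expect a marker on a lipofected suppressor tRNA plasmid to cost you many of your responding cells, and plan around the Pol III readout instead of the marker count.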